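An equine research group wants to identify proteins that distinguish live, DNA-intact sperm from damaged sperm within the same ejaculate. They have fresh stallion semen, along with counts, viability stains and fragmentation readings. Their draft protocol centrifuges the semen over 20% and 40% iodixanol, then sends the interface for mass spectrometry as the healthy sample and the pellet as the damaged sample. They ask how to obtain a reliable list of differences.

Such fractions arise because sperm move during centrifugation until they reach a boundary between lighter and denser liquid. A protein comparison is only as good as that sorting.

**Question 1. What would the proposed samples contain?**

The interface would hold both populations, because dead and fragmented sperm also float on 40%. Only a few percent of cells would pellet. The protein list would therefore compare a mixture with a small, possibly unrepresentative remainder.

**Question 2. How should the samples be prepared?**

Split them at 30% iodixanol (1.163 g/ml). Extend gel-free semen 1:1 and add an equal volume of 60% stock. Stack 2 ml of 40%, 2 ml of this suspension and 2 ml of 20%. Run at 1,000 × g for 20 minutes at room temperature. Discard the largely malformed surface cells. Take the healthy fraction from the 20%/30% interface and the damage-enriched fraction from the 30%/40% interface.

**Question 3. What must precede mass spectrometry?**

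These boundaries come from limited evidence, so assess fragmentation, viability, motility and morphology in each band and the input. The lower band will still contain some intact cells, which will dilute protein differences.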